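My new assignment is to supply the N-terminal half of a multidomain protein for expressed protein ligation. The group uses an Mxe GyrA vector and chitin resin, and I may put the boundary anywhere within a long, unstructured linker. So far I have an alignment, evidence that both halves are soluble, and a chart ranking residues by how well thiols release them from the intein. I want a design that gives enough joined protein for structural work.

The chart answers only part of my question. My yield is the amount expressed, multiplied by the fractions that survive until harvest, undergo thiolysis and finally ligate. Its favorites, Lys, Arg and Gln, can do badly on survival, with up to about half hydrolyzing in cells at 25–37 °C. Easy release does not guarantee good ligation either.

I will therefore put the boundary after a glycine, introducing one if the linker permits. That should leave roughly 90% or more intact. To get good release, I will give the washed resin at least 12 hours at room temperature in 200 mM MESNA with plenty of HEPES at pH 7.4.

Not every lab finds Gly satisfactory, and I would not assume this for another intein or a folded junction. I will build a second boundary too, and induce both for six hours at 25 °C. Mass-corrected bands on a thiol-free gel will give survival as fusion/(fusion + free intein). Then I will check for fusion stuck on the resin, verify the thioester mass, and test ligation and function before growing a large batch.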